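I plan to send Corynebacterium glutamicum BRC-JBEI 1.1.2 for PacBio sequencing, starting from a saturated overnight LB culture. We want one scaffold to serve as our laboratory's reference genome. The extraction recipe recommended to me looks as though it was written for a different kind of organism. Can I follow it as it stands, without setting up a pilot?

Yes, if it is the Zymolyase and mixed-detergent recipe. For your isolate and medium, it gives DNA that assembles into a single scaffold.

Work backward from that goal. Scaffolds depend on reads that bridge repeats, and a read cannot cover more genome than its source fragment. Physical lysis can shorten those fragments, while gentler detergent methods may leave cells unopened. You therefore need lysis that is both mild and effective, and this mixture provides it, even though the bacterium has none of the yeast glucan that Zymolyase is sold to digest.

1. Pellet 25 ml of culture.
2. Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T.
3. Incubate for 30 minutes at 50°C, then 3 hours at 37°C, mixing occasionally.
4. Extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

The enzyme's contribution is unproven, but the full recipe works regardless. Skip the pilot and keep every ingredient.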